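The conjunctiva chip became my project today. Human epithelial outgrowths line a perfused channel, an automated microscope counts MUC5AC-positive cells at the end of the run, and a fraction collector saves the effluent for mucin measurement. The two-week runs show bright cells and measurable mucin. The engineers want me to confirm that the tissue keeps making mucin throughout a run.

Both instruments could be detecting old stores, since staining and release can survive the loss of MUC5AC transcript and nearly all full-size protein. I need fresh cells from each donor, plus sister chips harvested on days 7 and 14. I will compare reference-normalized MUC5AC mRNA and the blot smear from about 500 kDa upward against those fresh cells. I will also track mucin in lysate and equally timed effluent, per cell protein. All four must hold up, and missing transcript fails a chip. Behavior under flow is uncertain, so replicate chips will set my tolerances.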